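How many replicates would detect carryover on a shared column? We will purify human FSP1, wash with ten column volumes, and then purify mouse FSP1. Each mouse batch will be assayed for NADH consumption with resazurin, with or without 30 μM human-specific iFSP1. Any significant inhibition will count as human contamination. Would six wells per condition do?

Best answer: Before counting wells, examine your assumption that a clean sample gives zero response. An inhibitor that discriminates sharply in cells may affect both proteins once they are purified. Replication only makes that bias more convincing. Here it would condemn clean batches and an adequate wash.

For reasons still unclear, iFSP1 inhibits pure mouse FSP1 in this assay, with an IC50 near 13 μM (human, 0.33 μM). At 30 μM, expect about 70% inhibition without any carryover.

Titrate uncontaminated references over 0.01–100 μM, solubility allowing, with fixed substrates. Work at the geometric mean of their IC50 values, around 2 μM, where mouse should retain about 86% and human 14%. A 10% human share of activity would lower the mouse reading by only about seven percentage points. Set your cutoff and replicate number from independent runs of clean and spiked mouse enzyme at that dose.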